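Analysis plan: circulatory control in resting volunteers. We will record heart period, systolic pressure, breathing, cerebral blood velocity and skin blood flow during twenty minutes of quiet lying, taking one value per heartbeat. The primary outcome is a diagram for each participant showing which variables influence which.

Every diagram will be estimated twice, by partial directed coherence (PDC) and by partial mutual information on mixed embedding (PMIME), a nonlinear measure, with lags spanning plausible reflex delays. Even a couple of nonlinear reflexes could fill PDC's diagram with false arrows between unrelated variables, despite phase-randomised testing.

If PDC is far denser and disagrees strongly, all its arrows will be treated as suspect. Because PMIME can miss band-limited influences, such as respiratory ones, coupling that appears both nonlinear and band-limited will be reported as unresolved. Published experience is inconsistent, so we will validate both on matched simulations.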